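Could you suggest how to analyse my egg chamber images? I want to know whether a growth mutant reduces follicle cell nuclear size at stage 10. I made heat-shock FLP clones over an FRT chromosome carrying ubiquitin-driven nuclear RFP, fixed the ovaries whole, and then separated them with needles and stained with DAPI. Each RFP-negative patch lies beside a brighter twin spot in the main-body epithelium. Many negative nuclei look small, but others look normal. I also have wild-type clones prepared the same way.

Most people would first compare the RFP-negative nuclei with their red neighbours, and that is the right analysis here. A mixed phenotype this late would make me question genotypes if clones were labelled through actin-Gal4 and tub-Gal80, since non-mutant cells can switch on UAS-GFP from stage 6. Your RFP is driven directly by the ubiquitin promoter, so that cannot affect your labels. Fixing before separation and finding twin spots also address the usual worry that a blank patch is handling damage.

Outline the nuclei in the DAPI channel with RFP hidden, applying your normal exclusions for damaged tissue, and then assign genotypes. For each chamber, divide the mean mutant nuclear volume by that of nearby heterozygous cells. Calculate the same ratio for your wild-type clones and compare the groups, treating each female as a replicate.

Keep the normal-sized mutant nuclei in the analysis and plot the whole distribution. If the spread exceeds that in control clones, it is reasonable to explore biological causes, such as protein persisting in younger clones.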